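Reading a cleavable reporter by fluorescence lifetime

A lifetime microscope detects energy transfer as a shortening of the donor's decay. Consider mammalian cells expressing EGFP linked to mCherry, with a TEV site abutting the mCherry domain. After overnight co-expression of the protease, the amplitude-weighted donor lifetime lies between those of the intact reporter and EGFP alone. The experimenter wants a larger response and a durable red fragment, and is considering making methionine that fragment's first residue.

Calculate E = 1 − τ(reporter)/τ(donor alone), then R = E(with protease)/E(without protease). R approximates the uncut fraction, which can exceed half overnight when a folded domain adjoins the site. Methionine after the cut, although tolerated in vitro, may then almost eliminate cleavage. Instead, retain glycine and insert roughly ten residues of charged spacer before mCherry. This can bring cleavage near completion while preserving the fragment. Because evidence across reporters is limited, compare both designs at one subsaturating protease dose, looking for R near zero and retained red fluorescence.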